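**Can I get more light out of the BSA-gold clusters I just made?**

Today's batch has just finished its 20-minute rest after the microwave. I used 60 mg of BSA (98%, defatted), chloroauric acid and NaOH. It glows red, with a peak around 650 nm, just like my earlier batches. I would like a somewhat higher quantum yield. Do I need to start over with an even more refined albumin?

You can brighten the batch you have. Your protein is pure enough, but refining has removed fatty acids that help the clusters fluoresce. Adding six palmitic acid molecules per albumin works even just after synthesis, and should give you about 25% more yield. For 60 mg, stir in 93 µL of 15 mg/mL palmitic acid in ethanol. As this may vary by lot, you could treat half with 46 µL, give the rest plain ethanol, and compare them at the same age. To skip supplementation in future and accept a smaller gain, buy non-defatted BSA of at least 98% purity.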